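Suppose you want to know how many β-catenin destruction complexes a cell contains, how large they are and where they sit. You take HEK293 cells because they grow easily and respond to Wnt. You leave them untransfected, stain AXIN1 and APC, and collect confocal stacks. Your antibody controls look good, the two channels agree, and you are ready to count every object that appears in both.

That count may tell you that a cell owns one enormous complex. To see why, remember that this line was made with adenoviral DNA and still expresses E1B-55k. That protein herds endogenous AXIN1, APC, DVL2 and tankyrase into a perinuclear aggregate, typically a single one, one to four micrometres across. You avoided overexpression and can still get artificial puncta. Your controls pass because the proteins really are inside.

Now, some labs see obvious bodies and others see mostly diffuse signal, so examine your own culture. And don't condemn a spot for its address, because AXIN1 can gather near the nucleus in other cells too.

If your question concerns normal cells, choose a line with working WNT signaling and no E1B-55k. If you must keep HEK293, the key move is to stain E1B-55k as well. Where antibody species conflict, use direct conjugates, or stain it with AXIN1 on sister coverslips.

Let cells without E1B-55k set your threshold. Outline the signal in three dimensions and fill the holes. Why fill them? E1B-55k forms a thin shell, and your proteins lie within. Add a margin reflecting resolution and registration error, and look at the result, because this rule hasn't been benchmarked. Whatever overlaps the mask is tallied separately, regardless of size. Take those objects out before you threshold faint foci.

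Then knock E1B-55k down, using two independent siRNAs and a control, and blot at about seventy-two hours. The aggregates should largely disperse. Mask any rods left behind. Stain gamma-tubulin too, and ask whether bodies at the centrosome persist, since we don't know whether those involve E1B-55k. Use the knockdown in signaling experiments as well.

Score at least a hundred cells per condition for aggregates, remaining foci and diffuse signal. Call those foci candidates, and remember that native complexes may be too small to resolve. Last, confirm your conclusion in an unrelated line without E1B-55k, because no mask puts trapped protein back into the cytoplasm.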